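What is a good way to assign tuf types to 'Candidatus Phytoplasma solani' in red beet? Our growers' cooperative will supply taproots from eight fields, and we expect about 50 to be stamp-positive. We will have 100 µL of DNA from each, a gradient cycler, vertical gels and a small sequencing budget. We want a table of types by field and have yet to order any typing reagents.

You are moving from asking whether something is present to asking which kind it is, using a different target. Success at the first job doesn't carry over automatically. A method can leave known positives unanswered, and can give confident but wrong answers if it recognises fewer kinds than exist.

The obvious choice here, nested tuf PCR plus HpaII, has both weaknesses. It can miss nearly half of positive sugar beets, and in red beet it may miss all of them, although few have been examined. The explanation is unknown. Your table could be mostly empty, with any tuf-d entered under tuf-b.

Buy two primer systems and two enzymes at the start. Begin with Tuf1f/Tuf1r followed by fTufAy/rTufAy. Reasonable starting conditions are 20 ng DNA and 0.4 µM of each primer in 25 µL, carrying over 1 µL of a 1:30 dilution. Wherever the 940 bp band is weak or absent, amplify the original DNA with fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1, choosing annealing temperatures by gradient on a known positive. Expect this to rescue most failures. Finally, split each product between HpaII at 37°C and TaiI at 65°C, and run the digests on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references from the same primer system.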